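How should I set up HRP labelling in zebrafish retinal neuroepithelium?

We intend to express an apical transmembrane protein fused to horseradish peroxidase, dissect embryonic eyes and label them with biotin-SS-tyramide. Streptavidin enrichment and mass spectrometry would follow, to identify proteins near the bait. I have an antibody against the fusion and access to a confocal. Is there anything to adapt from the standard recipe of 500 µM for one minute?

A biotin tag shows that a protein was labelled, which need not mean it was near your bait. In Drosophila follicle cells, that recipe marks principally the basement membrane, micrometres from apical or lateral baits, while negative controls stay blank. In dissected egg chambers, dropping to 10 µM or stopping after 15 seconds returns the label to the bait.

This is known for overexpressed HRP membrane baits in one fly epithelium, at confocal resolution. Treat it as something to check for in fish:

1. Prepare eyes exactly as you will for the pull-down.
2. Incubate separate batches in 500, 50 and 10 µM substrate. Borrowing the fly timings, allow 30 minutes, add 1 mM hydrogen peroxide, and quench after one minute.
3. Treat a fourth batch with 500 µM, but quench at 15 seconds.
4. Process no-enzyme and no-substrate controls in parallel.
5. Fix, co-stain bait and biotin, and image the complete tissue depth, basal matrix included, with no saturated pixels.
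6. If either control is positive, solve that background first.
7. Find a condition where most biotin coincides with the bait. A trace of overlap doesn't qualify. If none works, reduce substrate or time further, or search for enzyme outside the intended site.

Why the matrix gets labelled is still an open question. Perhaps excess radicals use up nearby targets and diffuse on until they meet it. Alternatively, a small amount of HRP beside the matrix could be labelling it directly. Your series tests for misplaced label and its correction, without telling those causes apart. You needn't settle the matter, since a milder reaction helps in either case.

Good images also don't guarantee yield or proteomic specificity, so assess those in the pull-down itself. If the standard recipe already gives apical biotin and little else, keep it. Otherwise adopt a milder condition that does, and repeat the series whenever you change bait or preparation.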